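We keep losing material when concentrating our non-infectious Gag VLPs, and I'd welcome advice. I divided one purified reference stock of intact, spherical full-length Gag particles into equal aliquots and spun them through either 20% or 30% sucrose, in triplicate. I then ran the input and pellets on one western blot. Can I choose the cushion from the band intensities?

Reading pellet bands as particles is standard, but it can fail for untested mutants, whose Gag may leave cells and sediment without assembling properly. Those need electron microscopy. Your aliquots all came from one stock of known particles, so the bands are a fair measure of recovery.

Using unsaturated signals corrected for the fraction loaded, calculate recovery as 100 × pellet Gag / input Gag. Average the triplicates and take the cushion with higher recovery, provided the difference exceeds the scatter between tubes.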